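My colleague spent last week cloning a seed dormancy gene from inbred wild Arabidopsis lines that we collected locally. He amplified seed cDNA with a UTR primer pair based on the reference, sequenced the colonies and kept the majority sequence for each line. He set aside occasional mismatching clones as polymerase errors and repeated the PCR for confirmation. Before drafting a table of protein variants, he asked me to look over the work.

My main concern is that every call rests on the same forward primer. These lines could carry duplicated first exons, even though they are inbred. If the copies have different 5′ UTRs, a minor transcript may amplify well enough to supply most colonies. His repeat PCR would favour it again, so it cannot validate the choice.

I recommend adding a non-overlapping forward primer, so that he has one close to the start codon and one farther upstream in the UTR. He should run both separately against his reverse primer on all lines, including those that looked uniform. About twelve clones per reaction, covering all product sizes and scored separately, make a reasonable start.

He should also recover the discarded reads. A coding change accompanied by a distinctive UTR suggests another copy, particularly if it reappears with the new primer.

Where both primers support one sequence and only splice variants recur beside it, his call can stand, although a divergent copy could escape both. Elsewhere, the table should wait until genomic sequencing through the locus and upstream region assigns each transcript to a copy or allele. All confirmed forms then belong in it.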